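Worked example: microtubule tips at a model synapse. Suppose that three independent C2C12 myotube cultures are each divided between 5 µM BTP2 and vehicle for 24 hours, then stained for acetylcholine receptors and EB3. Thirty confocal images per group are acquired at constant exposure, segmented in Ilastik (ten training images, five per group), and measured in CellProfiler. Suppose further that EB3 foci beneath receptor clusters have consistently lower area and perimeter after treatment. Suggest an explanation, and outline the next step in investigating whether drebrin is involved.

EB3 marks growing microtubule ends. With growth of roughly 0.1 to 0.3 µm/s and binding sites lasting several seconds, you would expect comets around 0.5 to 2 µm long. Their width is near the confocal limit of about 0.25 µm, so lower area and perimeter mainly indicate shorter or dimmer accumulations. These renew in seconds, so after 24 hours you are seeing a sustained change in tip behaviour or EB3 loading.

Segmentation could split or merge foci, but it would have to do so differently between groups. EB3 tips are much sparser than the whole microtubule network, and you have constant exposure, paired cultures and balanced training. A wholly artificial difference is therefore unlikely. Dimmer foci can receive smaller outlines, but that would still reflect less EB3 there, and a few raw intensity profiles would distinguish dimming from shortening.

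The larger uncertainty is the drug's target. BTP2 binds drebrin, but it also inhibits store-operated calcium entry at roughly tens to hundreds of nanomolar. Your 5 µM is at least tenfold higher, and a day is ample time for altered calcium signalling to affect a myotube. This leaves the observation intact, but means your next experiment should address drebrin directly.

A reasonable explanation is that BTP2 disrupts drebrin's coupling of cortical F-actin to EB3, reducing the capture or organisation of microtubule tips beneath receptor clusters. Next, knock down drebrin with two independent siRNAs against a non-targeting control, preferably after fusion because drebrin also contributes to differentiation. Confirm depletion, stain for drebrin at clusters, and repeat the EB3 measurements with and without BTP2. Smaller foci after knockdown, rescue by siRNA-resistant drebrin and little further effect of BTP2 would support the explanation. An undiminished drug effect in depleted cells would point towards calcium entry or another target.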